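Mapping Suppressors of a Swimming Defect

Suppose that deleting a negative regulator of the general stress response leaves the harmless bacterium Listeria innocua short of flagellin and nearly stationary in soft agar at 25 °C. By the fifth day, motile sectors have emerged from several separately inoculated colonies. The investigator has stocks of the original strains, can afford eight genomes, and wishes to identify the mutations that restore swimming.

Spend two of the eight genomes on independent wild-type edge isolates, grown beside the mutant for the same five days with matching medium, temperature and lighting, and purified identically. Use the others for four independent escapers and both unselected parents.

The wild-type edges matter because soft agar selects better spreaders even among normal cells. An escaper can acquire such an improvement along with its suppressor. A flagellar gene might therefore be mutated in every escaper and top a simple count, while each true suppressor gene appears only once.

List each isolate's new mutations relative to its parent, including large deletions. Mark genes hit in both backgrounds as probable assay adaptations, then look for a pathway uniting the remainder. Here, damage to activators of the stress response would fit. If a recurrent gene is absent from both controls, sequence it in more wild-type edges.

This approach rests on few observations, so verify its candidates. Measure flagellin, rebuild the suppressor and adaptation separately and together in the unselected mutant, move the adaptation into wild type, and score spreading early.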